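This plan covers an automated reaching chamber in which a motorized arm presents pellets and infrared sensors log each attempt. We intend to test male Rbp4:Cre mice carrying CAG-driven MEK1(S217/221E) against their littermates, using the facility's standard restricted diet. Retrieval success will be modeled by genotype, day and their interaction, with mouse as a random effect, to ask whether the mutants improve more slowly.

The feeding schedule must change before enrollment. Rbp4:Cre is active in liver as well as cortex, and mice of this cross have enlarged livers. They can also fall ill and die under ordinary mild restriction, though that evidence is informal and the cause unresolved. Automated scoring does nothing about this risk, and deaths would leave the late sessions representing only the hardier mutants.

1. Set humane endpoints, then follow weight, condition and survival in freely fed animals of testing age.
2. In healthy mice of both genotypes, remove food 2 hours before testing. Extend toward 4 hours only if attempts are too few.
3. Program one 5-minute session daily for five days, and return food afterward.
4. Log health daily, and report every withdrawal with the model estimates.

Both genotypes learn pellet reaching on this schedule, but whether it prevents deaths is still open. Staying above 90% of initial weight is no proven safeguard either.

We will continue while mice remain well and reach readily. Illness in the mutants will end their fasting.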